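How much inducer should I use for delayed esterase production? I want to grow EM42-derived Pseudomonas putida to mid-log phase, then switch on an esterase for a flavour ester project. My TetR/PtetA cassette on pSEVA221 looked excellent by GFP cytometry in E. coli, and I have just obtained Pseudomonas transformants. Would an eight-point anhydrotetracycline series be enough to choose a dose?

First find out whether you have an off state. A cassette that is tight in E. coli can run almost fully on in P. putida, even at low copy. With your combination, I would plan for roughly 1-fold induction, in which case all eight doses would look alike.

Use the GFP version of your exact cassette and backbone. Grow both hosts with no inducer and with 0.5 µM anhydrotetracycline, and run cytometry at zero, one and two hours. Include empty-vector cells of each host. If you set the negative gate on uninduced cells, you could mistake full expression for background.

From the medians, calculate (induced − empty)/(uninduced − empty). Separate peaks justify your dose series. Bright, overlapping peaks with a ratio near one mean the esterase would be made throughout growth, so delayed production would need a different or retuned regulator.

This failure is unexplained and rests on one cassette in one lineage. Other labs have inducible Tet systems in this species, some also called TetR/PtetA, so let your own measurement decide.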